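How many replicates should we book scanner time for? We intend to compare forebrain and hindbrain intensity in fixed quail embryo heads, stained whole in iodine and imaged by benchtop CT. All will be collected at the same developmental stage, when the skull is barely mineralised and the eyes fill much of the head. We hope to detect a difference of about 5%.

Variation with age would normally be the concern, but collecting a single stage covers that.

Before counting, notice that one region has bulky neighbours in the same position in every specimen. If those contain strong absorbers, they deplete the beam of soft X-rays and depress readings nearby. An error that repeats with the anatomy never averages away.

Fish lenses become such absorbers in iodine, and embryonic quail lenses might too. Your forebrain values would then run low, and more replicates would only make a false difference more significant.

Book a pilot first. In a few heads, remove both lenses before staining, through small cuts at the corneal edge, keeping the eye cups and skull in place. Process intact heads alongside, confirming that stain reaches the brain's centre. Look for beam-hardening streaks and a lower forebrain-to-hindbrain ratio in the intact group. If either appears, make lens removal routine, and calculate your sample size from the variance of heads prepared that way.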